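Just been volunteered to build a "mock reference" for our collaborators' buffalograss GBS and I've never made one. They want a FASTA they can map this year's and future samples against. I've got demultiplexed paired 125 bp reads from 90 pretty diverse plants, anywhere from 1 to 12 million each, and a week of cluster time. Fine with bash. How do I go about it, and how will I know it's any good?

I'd use dDocent, which handles paired GBS reads. Remove adapters and build from 20 to 30 plants spanning the diversity, subsampled to about 3 million reads each so none dominates. Start with sequences seen at least three times in at least three plants, and compare clustering at 85, 90 and 95%. If most pairs overlap, GBS-SNP-CROP is a good alternative. If you use Stacks, cstacks may drop deeply sequenced shared tags, so compare it with running ustacks (-m 1) on pooled, sample-labelled consensus sequences.

Map the remaining plants with BWA-MEM and choose the smallest reference where mapping levels off, ideally above 70 to 80% across all groups. Many multimapping reads suggest split alleles, while extreme depth suggests collapsed repeats. Split alleles hide SNPs, so BLAST the reference against itself and keep one tag per group with at least 98% identity. Ask for ploidies, because buffalograss runs from diploid to hexaploid and diploid heterozygosity filters would discard good loci.

Remove organelle and microbial sequences, then hand over a versioned FASTA, noting that future libraries need the same enzymes and size selection.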